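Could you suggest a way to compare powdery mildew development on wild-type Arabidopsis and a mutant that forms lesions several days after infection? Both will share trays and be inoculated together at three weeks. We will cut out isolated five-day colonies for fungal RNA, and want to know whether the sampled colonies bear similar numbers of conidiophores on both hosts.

Differences between spore batches would be the obvious concern, but joint inoculation removes that. What catches my eye is a late response paired with early sampling, which can hide an effect still to come. Prion-infected brain slices, for instance, look undamaged if examined weeks before their neurons die. Likewise, sparse five-day mildew counts can miss resistance that heavy inoculation reveals at seven days.

That error requires a claim about eventual resistance, however. You are asking about the colonies you will extract on day five, and nothing that happens afterwards can change them.

Use the ordinary assay. Inoculate at about 1 conidium/mm², stain companion leaves with trypan blue at the RNA harvest, and count conidiophores per colony, treating plants as replicates.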